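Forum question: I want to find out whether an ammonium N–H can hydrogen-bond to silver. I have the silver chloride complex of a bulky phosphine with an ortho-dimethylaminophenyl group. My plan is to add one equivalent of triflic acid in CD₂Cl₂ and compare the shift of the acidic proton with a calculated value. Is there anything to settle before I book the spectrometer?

Best answer: You could end up interpreting a proton on a metal-free ligand. In at least one complex of that description, triflic acid protonates phosphorus and expels silver, even cold, while HCl protonates nitrogen and preserves Ag–P. Add 1 equiv of 4 M HCl in dioxane at −70 °C, and never exceed −50 °C. Record ¹H and proton-decoupled ³¹P spectra. A phosphorus singlet with a proton doublet near 500 Hz means silver is gone. Go on to the hydrogen-bond analysis only if N–H appears together with a new, silver-split phosphorus signal.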